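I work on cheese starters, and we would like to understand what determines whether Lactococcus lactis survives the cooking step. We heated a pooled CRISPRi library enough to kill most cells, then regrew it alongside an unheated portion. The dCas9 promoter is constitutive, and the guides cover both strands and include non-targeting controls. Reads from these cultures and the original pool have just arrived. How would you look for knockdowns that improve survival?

Some of your best candidates may be visible only through template-strand guides. A standard analysis keeps the potent guides that pair with the coding strand, but cells carrying those against ribosomal genes rarely last until heating. Template-strand guides lower expression slightly, giving you viable partial loss-of-function strains.

Annotate orientation and keep two tables. Using frequencies, calculate log2(unheated/original) for growth cost and log2(heated/unheated) for heat response. Average coding-strand responses for genes with at least two reliably counted guides in the unheated pool. For essential genes whose potent guides are gone, report a labeled template-strand average. Judge both against the non-targeting controls.

Next, group the template-strand values by function so that thousands of inactive guides cannot bury the translation genes. My prediction is that ribosomal guides will rise as a class. A small growth cost would support real repression, whereas no response would settle nothing.

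The direct evidence for this protection comes from antibiotics in one other species, so measure its size under heat. Tune inducible knockdowns to about 50–90% of control fitness and count colonies before and after cooking. This also separates survival from growth-rate artifacts.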